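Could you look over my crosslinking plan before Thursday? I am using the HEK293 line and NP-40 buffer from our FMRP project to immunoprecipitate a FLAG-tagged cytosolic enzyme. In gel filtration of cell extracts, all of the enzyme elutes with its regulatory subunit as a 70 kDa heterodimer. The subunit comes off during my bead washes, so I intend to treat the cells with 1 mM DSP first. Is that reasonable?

Go ahead with 1 mM DSP. Treat washed cells in PBS for 30 minutes at room temperature, then quench with 20 mM Tris, pH 7.5, for 15 minutes.

That dose can be about 100-fold too high when a bait such as FMRP sits in large RNA-protein assemblies, which probably become linked into networks and pellet during clearing. Your enzyme runs entirely as a small, discrete heterodimer, so that reason for dropping to micromolar doses is absent. Run the usual IP, with an uncrosslinked sample alongside to see whether subunit retention improves.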